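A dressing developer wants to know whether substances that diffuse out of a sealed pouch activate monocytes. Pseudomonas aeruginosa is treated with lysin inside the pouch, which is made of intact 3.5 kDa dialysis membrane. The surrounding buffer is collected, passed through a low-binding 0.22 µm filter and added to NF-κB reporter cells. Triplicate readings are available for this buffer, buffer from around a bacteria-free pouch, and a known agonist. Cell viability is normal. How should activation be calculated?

Start with what produces a reading. In the linear range, the signal is S = B + D + A, where B is the vehicle baseline, D comes from dissolved stimulants and A comes from large aggregates. A filter that retains the aggregates leaves S = B + D.

Filtration therefore misleads when A is a substantial part of the activity of interest. This is the suspected, though unproven, reason that supernatant taken directly from lysin-killed bacteria can lose its whole response at 0.22 µm. Such supernatant should be tested unfiltered after plating confirms sterility.

Here, everything that left the pouch has already crossed a 3.5 kDa membrane, whose pores are far smaller than the filter's. Both the lysin and any aggregates stay inside. Thus A = 0 before filtration, and S = B + D on either side of the filter.

Use the existing readings in the ordinary way. Fold activation is S / B, the mean sample signal divided by the mean for the bacteria-free pouch. Confirm that the agonist responded, and report the result with its variability as the activity of diffusible material.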